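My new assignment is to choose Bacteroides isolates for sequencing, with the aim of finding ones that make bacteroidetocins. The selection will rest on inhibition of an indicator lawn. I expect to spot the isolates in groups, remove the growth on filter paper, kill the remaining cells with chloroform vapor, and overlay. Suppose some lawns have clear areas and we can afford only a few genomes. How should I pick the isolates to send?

Picking whichever isolate lies under a clear area could waste a genome. After blotting and overlaying, producers of bacteroidetocin A or B often show up as smears and scattered patches, sometimes a long way from their own spots. Insisting on tidy circles would fail too, because I could reject exactly the strains I want.

I should therefore budget for two rounds. In the first, I will mark the footprints while the cells are still visible, then search the full plate for inhibition. An odd patch puts that plate's isolates on a shortlist, with no preference for one it happens to touch.

In the second, each shortlisted isolate gets two plates to itself. I also need an uninoculated plate taken through the same filter paper, chloroform, and overlay steps, or I could mistake a handling flaw for activity.

If that blank has holes, I will sort out the handling and repeat. A patch that never reappears remains unconfirmed. With an intact blank, I will send the isolates that give compact zones or recurring stray clearing on their own.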